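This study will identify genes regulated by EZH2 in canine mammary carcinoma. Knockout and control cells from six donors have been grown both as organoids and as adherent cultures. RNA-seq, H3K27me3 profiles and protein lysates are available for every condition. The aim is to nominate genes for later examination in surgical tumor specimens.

Genotype effects will be estimated within each format, because pooling can cancel opposing responses. In mouse lung adenocarcinoma, Hox derepression is a monolayer response, and null tumoroids keep those promoters methylated at H3K27. We therefore provisionally expect silent HOX genes to remain off in organoids and lineage genes losing the mark to rise. As this is unverified in dogs, we will examine raw HOX counts and retained peaks. Nomination will require increased organoid expression with at least twofold peak loss. EZH2 and global H3K27me3 immunoblots will establish knockout regardless of HOX expression.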